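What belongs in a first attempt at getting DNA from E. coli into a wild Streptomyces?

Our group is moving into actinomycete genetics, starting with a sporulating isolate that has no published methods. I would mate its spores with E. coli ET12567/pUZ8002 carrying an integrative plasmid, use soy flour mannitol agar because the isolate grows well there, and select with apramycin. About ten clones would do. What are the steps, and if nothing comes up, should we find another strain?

Best answer: Build the first attempt around two agars and two donors, because one empty pairing is too little reason to abandon a strain. Streptomyces sp. MC1 grows on soy flour mannitol agar (SFM), yet matings there with the integrative plasmid pSC001 give no exconjugants, meaning recipients that have acquired the plasmid. Matings on casein starch agar (CSA) do give them. On CSA, MC1 also typically yields 10 to 30 times more with E. coli S17-1 than with ET12567/pUZ8002.

Your isolate could rank these differently. S17-1 methylates its DNA, and many Streptomyces that destroy methylated DNA do far worse with such donors.

1. Put your plasmid into both donors. Pour SFM and CSA, each with 10 mM MgCl₂. A liter of CSA takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.0.
2. Give one spore batch ten minutes at 50 °C, then two hours in broth at 37 °C.
3. For all four pairings, plate 10⁷ spores with 10⁷ washed donor cells. Add controls with plasmid-free donors, which should yield nothing resistant.
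4. After 14–20 hours at 30 °C, overlay with nalidixic acid to suppress E. coli and apramycin to select. MC1 takes 50 µg/mL of each, calculated over the whole plate volume. Check those doses on your isolate.
5. Count on day ten, keeping odd colonies. On selective CSA with magnesium or calcium, real MC1 exconjugants are yellow, shiny, creamy and nonsporulating.
6. Restreak on selective agar without those salts, then run PCR across both plasmid–chromosome junctions.

If everything is blank, try your donors and plates with a recipient known to conjugate. Failure there points to materials or handling. If it works, try your isolate as unheated, homogenized 24-hour mycelium, replacing MgCl₂ with 60 mM CaCl₂.

Keep your original pairing if it delivers ten verified clones. Otherwise, adopt the one that delivers the most.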